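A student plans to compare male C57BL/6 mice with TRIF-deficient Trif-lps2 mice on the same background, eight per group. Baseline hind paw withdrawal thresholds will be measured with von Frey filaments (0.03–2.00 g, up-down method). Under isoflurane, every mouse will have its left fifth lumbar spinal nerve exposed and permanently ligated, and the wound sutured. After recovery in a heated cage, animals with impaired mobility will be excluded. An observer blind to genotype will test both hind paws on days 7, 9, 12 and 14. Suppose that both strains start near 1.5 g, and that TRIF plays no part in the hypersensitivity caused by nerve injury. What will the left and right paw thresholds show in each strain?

Ligating the left fifth lumbar nerve injures part of the supply to the left hind paw, sensitising the remaining sensory pathways and the dorsal horn on that side. Hypersensitivity develops within days and lasts for weeks. If TRIF plays no part in this, both strains should respond alike.

With no sham group, could the operation itself sensitise the paws, and do so differently in mice with altered immune signalling? To create a false strain difference, that effect would have to be large, depend on TRIF and persist into the second week. The wound is on the back, away from the tested skin, and surgical sensitivity is usually modest and largely gone by day 7. Both strains also undergo the same exposure, so it is unlikely to separate them.

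**Left paw thresholds will fall from about 1.5 g to roughly 0.1–0.5 g by day 7 and stay low through day 14, similarly in both strains. Right paw thresholds will remain near 1.5 g, or dip slightly, in both.**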